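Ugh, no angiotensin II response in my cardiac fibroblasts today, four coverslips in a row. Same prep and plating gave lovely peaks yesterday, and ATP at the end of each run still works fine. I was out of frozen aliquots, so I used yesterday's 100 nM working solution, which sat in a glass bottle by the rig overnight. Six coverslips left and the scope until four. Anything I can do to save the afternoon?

Your best bet is fresh angiotensin II. At 100 nM, much of the peptide can stick to glass or degrade overnight, and the normal ATP responses say your cells, dye and rig are fine. Don't spend another coverslip on that bottle.

Look for powder, or borrow an aliquot from a cardiovascular or kidney lab. You need very little: 1 mg/mL in water is about 1 mM, and 5 µL of that in 50 mL of buffer gives 100 nM. Dilute it just before use in polypropylene, with 0.1% BSA if your perfusion tolerates it. Leave the remaining cells in the incubator while you hunt, unloaded if possible.

Flush the old solution out of the line, prime it right up to the chamber, and run one coverslip with ATP at the end. If the peak returns, you have five for data. If not, pipette fresh peptide straight into the bath on a second coverslip, to 1 µM final. A response there points to delivery or concentration, so check the line and your dilution. No response suggests today's cells have lost sensitivity, assuming the stock is good. Use each coverslip for only one application, because the receptor desensitizes quickly.

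If you can't find any peptide, use the afternoon for controls you need anyway, such as an ATP dose response or thapsigargin with calcium add-back. Unloaded coverslips can also wait until tomorrow if you can get peptide by then, though note the extra day in culture.

Mark the first four runs as suspected reagent failures, and freeze the next stock in single-use aliquots.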